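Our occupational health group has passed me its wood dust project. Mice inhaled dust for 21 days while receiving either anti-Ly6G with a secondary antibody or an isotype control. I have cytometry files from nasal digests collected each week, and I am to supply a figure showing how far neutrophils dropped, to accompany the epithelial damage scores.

My figure has to show which cells these mice actually lost. Extended dosing may suppress Siglec-F+ neutrophils more dependably than Siglec-F− neutrophils, and one combined curve would blur that difference.

I will draw two panels of absolute counts, one per subset. At every week, I will divide the treated mean by the dust-exposed control mean, subtract from one and multiply by 100. Unchanged damage cannot clear any subset that remained.

The pattern is not found consistently across labs, so I will compare my panels before claiming it for dust.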